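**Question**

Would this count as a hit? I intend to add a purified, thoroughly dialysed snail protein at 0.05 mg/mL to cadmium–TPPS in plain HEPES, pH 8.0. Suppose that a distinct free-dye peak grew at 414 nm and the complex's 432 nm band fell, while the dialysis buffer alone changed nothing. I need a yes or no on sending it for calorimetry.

**Best answer**

Your sample shares a cuvette with its indicator, and samples can dampen the reactions used to detect them. Sheep swab extracts, for example, can inhibit PCR enough to make infected animals test negative.

The version that affects TPPS is that protein binds the released dye and moves its absorbance to longer wavelengths. Real binders can then show no 414 nm peak, which is the reason for adding 0.1% SDS to such assays.

To mislead you, though, that effect would need your decision to rest on a missing peak or on its size. You would have a distinct peak and a yes-or-no question. Masking might have made the peak smaller, but could not have created it. Count it as a hit and send it for calorimetry, with no need for a detergent repeat.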